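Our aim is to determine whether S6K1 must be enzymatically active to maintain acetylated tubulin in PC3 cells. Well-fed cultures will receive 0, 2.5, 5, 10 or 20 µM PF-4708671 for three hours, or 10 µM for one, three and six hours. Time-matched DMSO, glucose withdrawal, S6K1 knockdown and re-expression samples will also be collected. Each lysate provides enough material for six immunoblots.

The primary outcome will be acetylated tubulin divided by total α-tubulin, expressed relative to the same ratio in matched controls. We predict a decline with dose and time, resembling knockdown. Its magnitude will be estimated here, since prior evidence is confined to one line.

Predicting no change because the protein remains would overlook its altered state. PF-4708671 leaves S6K1 hyperphosphorylated at Thr389, and the dephosphorylated, cytoplasmic form is the one thought to support acetylation. We will therefore describe every condition by S6K1 abundance, activity, phosphorylation and presumed location.

The other four blots will measure phospho-S6, S6, phospho-Thr389 and S6K1. Drug samples will count as inhibited when normalized phospho-S6 decreases, even as phospho-Thr389 increases. Glucose withdrawal will be analyzed separately and should decrease both while increasing acetylation. Re-expression will check knockdown specificity, with allowance for S6K2 compensation.

A decline will not be reported as proof that catalysis is required, because the compound alters activity and phosphorylation together. That question will await kinase-dead and Thr389-variant rescue, fractionation, and drug treatment of S6K1-deficient cells.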